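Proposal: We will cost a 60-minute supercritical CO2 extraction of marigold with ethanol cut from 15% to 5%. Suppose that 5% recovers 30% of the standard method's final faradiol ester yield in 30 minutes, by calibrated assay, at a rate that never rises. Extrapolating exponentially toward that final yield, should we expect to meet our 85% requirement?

Review: Detector nonlinearity is the obvious concern, but your assay is calibrated. You also borrow an endpoint, and a wrongly borrowed constant distorts whatever is fitted beside it. Spectroscopists may overestimate electron hopping between two sites by importing a line width from a one-site molecule. In plant extraction, weaker fluids sometimes plateau lower and sometimes nearly catch up. Reports differ, so a close decision requires checking the weaker condition's own curve.

This decision is not close. Your model predicts 51%. Since the rate never rises, the second half hour can at most equal the first, giving 60%, and a low plateau would only widen the shortfall. Use the calculation as it stands, and expect to miss the requirement.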